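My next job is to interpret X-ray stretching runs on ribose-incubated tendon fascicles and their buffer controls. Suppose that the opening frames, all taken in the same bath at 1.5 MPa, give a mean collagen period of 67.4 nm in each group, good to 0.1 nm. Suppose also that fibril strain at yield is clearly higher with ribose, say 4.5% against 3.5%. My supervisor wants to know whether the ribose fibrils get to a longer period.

What could make a larger strain mean something other than a longer final period? Only a difference in where the fibrils began, since D = D₀ × (1 + strain). That does happen in rat-tail tendon given 30 mM methylglyoxal, where the period under pre-stress drops by about 1–2 nm. It isn't established for ribose, so the answer has to come from these samples' own starting values.

And I would already have those. Both groups begin at 67.4 nm under the same load and hydration. An uncertainty of 0.1 nm amounts to about 0.15 percentage points of strain, well short of the one-point gap I'm interpreting.

With a shared baseline, strain and absolute period must rank the groups alike. The controls would reach 67.4 × 1.035, or about 69.8 nm, and the ribose group 67.4 × 1.045, or about 70.4 nm. Whatever ribose is doing chemically, that arithmetic stands.

I'll use (D − D₀)/D₀ as usual and, given those readings, tell my supervisor that the treated fibrils do reach a longer period at yield.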